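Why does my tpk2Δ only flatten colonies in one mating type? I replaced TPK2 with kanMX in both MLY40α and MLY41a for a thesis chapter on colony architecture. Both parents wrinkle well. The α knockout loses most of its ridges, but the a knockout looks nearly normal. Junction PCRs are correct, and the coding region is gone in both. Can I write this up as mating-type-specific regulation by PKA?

Checking each knockout against its parent and blaming the difference on mating type assumes that the parents differ only at MAT. Yours also differ at RIM15. MLY40α has a stop at codon 406 (1216G>T), which does little alone but greatly strengthens the weak phenotypes of tpk2Δ and mga1Δ. Your nearly normal MLY41a knockout is the real single mutant.

Sequence RIM15 in both stocks, and base your claim about TPK2 on the verified intact background. Then cross your MATa tpk2Δ::kanMX strain to a MATα rim15Δ::natMX strain and dissect tetrads. Collect several segregants of wild type, each single and the double in each mating type. Plate them together on yeast extract and peptone agar with 0.5% glucose, and have someone score them blind after six days.

Compare within mating type, because MATα has its own smaller smoothing effect. Synergy means that the double loses more complexity than the two singles added together, though ordinal scores make that approximate. Your original α knockout may look milder than the new doubles, since the stop is typically weaker than a full deletion.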